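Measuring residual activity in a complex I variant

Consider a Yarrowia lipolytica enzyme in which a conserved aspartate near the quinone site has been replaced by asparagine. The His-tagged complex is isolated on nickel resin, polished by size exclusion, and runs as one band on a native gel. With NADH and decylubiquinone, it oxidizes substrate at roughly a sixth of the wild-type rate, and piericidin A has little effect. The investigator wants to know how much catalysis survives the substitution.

Calling this variant partly active and inhibitor-resistant could be wrong on both counts. The alternative dehydrogenase NDH2 can pass through both columns, escape notice on native gels, and supply the entire piericidin-insensitive rate. Carryover differs between preparations, which rules out a fixed correction. Subtracting the inhibited rate could erase genuine resistance.

The remedy is deamino-NADH, which NDH2 essentially does not oxidize. Assay 0.5 µg/mL enzyme at 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS. Add 200 µM decylubiquinone, with and without 1 µM piericidin, and start with 200 µM deamino-NADH. Follow A340 minus A380. Activity in µmol/min/mg is |ΔA/min| / (4.81 × path length in cm × enzyme in mg/mL).

Insensitive activity seen only in parallel NADH wells points to NDH2, as does an extra SDS-PAGE band near 60 kDa. A deamino-NADH rate that is unaffected by piericidin and matches inhibited wild type is background. Report it as undetectable activity, without normalizing to complex I content, which can inflate it.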